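A competition assay is meant to isolate receptor binding, by using unlabelled antibody fragment to displace a labelled version. When the labelled fragment bears a cell-penetrating peptide, signal can fall even on receptor-negative cells, possibly because nonspecific contacts are displaced too. Whatever a blocker removes beyond its target gets counted as the target's work.

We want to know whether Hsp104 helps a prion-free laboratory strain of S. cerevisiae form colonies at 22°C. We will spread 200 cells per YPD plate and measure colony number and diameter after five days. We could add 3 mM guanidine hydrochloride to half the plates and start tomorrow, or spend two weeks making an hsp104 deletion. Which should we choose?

The quicker route equates a blocker's effect with its target's contribution, which inflates the answer if anything else useful is blocked.

| Role | Binding assay | Yeast assay |
|---|---|---|
| Blocker | Unlabelled fragment | Guanidine |
| Target | Receptor | Hsp104 |
| Possible second casualty | Nonspecific contacts | Sterol synthesis |
| Overstated quantity | Specific binding | Need for Hsp104 |

The analogy cannot supply one fact, which you must learn. Guanidine at 3 mM scarcely affects growth at 30°C, but slows or prevents it at about 22°C, especially from sparse cells.

Choose the deletion, and compare it with its parent on drug-free plates at 22°C. If later work needs guanidine, try 0, 0.5, 1, 2 and 3 mM at that temperature and plating density, and verify that the tolerated dose still cures a prion reporter.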